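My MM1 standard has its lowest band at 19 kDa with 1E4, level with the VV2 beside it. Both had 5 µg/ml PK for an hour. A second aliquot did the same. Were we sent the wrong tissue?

Probably not. The likelier explanation is very light digestion combined with 1E4. At 5 to 10 µg/ml PK, type 1 can show a 19 kDa band, with its usual 21 kDa band dominating only above roughly 25 µg/ml, so this blot establishes no type. The reason isn't settled, but this antibody binds best when cleavage exposes its epitope near residue 97, so it may make a minor, shorter species in MM1 look dominant until more enzyme destroys it. A second aliquot treated identically would repeat the effect.

Redigest both standards with 25, 50 and 100 µg/ml PK for an hour at 37°C, alongside your current dose, since the threshold may vary with enzyme and buffer. Take a prion-negative brain through the same series. Run duplicate blots, ideally from long 15% gels, and probe one with 3F4 and the other with 1E4. With full digestion and 3F4, MM1 should sit at about 21 kDa and VV2 at 19. If so, the tissue is fine, and those are the conditions to use for typing. Suspect a mixture only if both bands persist in the MM1. Any PrP left in the negative brain shows that digestion was incomplete.

If they still run level after full digestion, check that the gel can resolve an independent type 1 sample, or probe with 12B2, which should give a strong signal from MM1 and little from fully digested VV2. If your standard stays at 19 kDa with 3F4 and is negative with 12B2, send the supplier the images and ask for an identity check and replacement.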